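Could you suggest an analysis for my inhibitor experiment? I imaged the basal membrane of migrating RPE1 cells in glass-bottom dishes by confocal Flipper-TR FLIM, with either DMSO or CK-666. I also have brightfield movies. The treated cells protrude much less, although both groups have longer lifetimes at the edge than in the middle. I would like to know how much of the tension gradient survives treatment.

High edge values do not show that any of it survives. Cells on glass keep a high-lifetime rim of 1–2 µm even when actin is arrested, probably because the outline includes free membrane reading about 0.25 ns above adhered membrane. Edge minus middle could therefore stay positive after your drug had abolished the gradient. What you need is the long, nearly linear decline behind that rim.

Assign fronts and rears from your movies, then bin lifetime every 0.5 µm by distance d from the nearest edge. See where the pooled rear profile levels off, and remove that much from the fronts too. Try 2–3 µm first.

For each cell, fit τ(d) = a − G·d from there to 10–12 µm, or less if the pooled profiles flatten sooner. Compare G between DMSO and CK-666 using an identical window. Persistent controls should give around 0.01–0.02 ns/µm.

The window is a working estimate, so verify that rear slopes are close to zero and that trimming another micrometre hardly alters G.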